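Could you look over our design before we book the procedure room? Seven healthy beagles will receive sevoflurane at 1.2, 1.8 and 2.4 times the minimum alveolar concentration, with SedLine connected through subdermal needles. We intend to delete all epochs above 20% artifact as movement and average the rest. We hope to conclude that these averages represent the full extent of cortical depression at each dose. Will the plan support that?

It will not with that deletion rule. At your top dose, SedLine can report substantial artifact on heavily suppressed EEG from a dog with quiet muscles. You could lose the deepest epochs and understate the depression.

Save the waveforms and read each epoch beside its suppression ratio and muscle activity. Include the low-artifact epochs in this review, since they can be heavily suppressed too. Remove confirmed electrode failures and movement accompanied by high muscle activity and unsuppressed EEG. Otherwise, when the trace is flat, the suppression ratio high and the muscles quiet, keep the epoch in your average.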